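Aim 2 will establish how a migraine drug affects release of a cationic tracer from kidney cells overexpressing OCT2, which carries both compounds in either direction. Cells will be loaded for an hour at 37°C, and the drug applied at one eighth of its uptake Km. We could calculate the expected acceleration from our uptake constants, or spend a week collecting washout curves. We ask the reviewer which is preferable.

Reviewer's comment: Two compounds here depend on one limited set of carriers, and one is presumed too weak to matter much. Yet a weak competitor can take most of a shared resource wherever it becomes plentiful. In gel assays of DNA binding, a large excess of random DNA can erase the signal of a highly selective protein, possibly because numbers make up for poor affinity.

Your drug is dilute in the bath, but the cells may collect it on the side from which the tracer must leave. The calculation could then promise slightly faster release when release actually slows.

I would collect the curves. With the related transporter OCT1, sumatriptan well below its uptake Km roughly doubles retention of preloaded dobutamine within two minutes, possibly by blocking export from inside. Neither low external occupancy nor failure to inhibit uptake excludes such an effect. For OCT2 this is only a suspicion, so wash the loaded cells twice, add buffer with or without drug, and measure remaining tracer at zero, 30 seconds, and 2, 5 and 10 minutes. Include empty-vector cells, and report treated-to-buffer ratios.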